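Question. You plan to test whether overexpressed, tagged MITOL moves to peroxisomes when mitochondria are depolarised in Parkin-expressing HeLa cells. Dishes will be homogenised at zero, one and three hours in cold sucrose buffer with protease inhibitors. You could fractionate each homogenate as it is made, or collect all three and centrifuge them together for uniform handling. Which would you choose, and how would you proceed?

Model answer. The options differ in how long the cell contents remain mixed after sampling. Unless something stops them, reactions outlast the nominal time point, depleting the original form most in the oldest sample. Thus mouse blood kept on ice until a whole group has been bled can lose arginine and gain ornithine, probably because arginase is still at work.

The corresponding enzyme here is probably p97, which extracts MITOL and is unaffected by protease inhibitors. With batching, the zero-hour control waits longest and may lose most from its mitochondria, distorting the baseline against which relocation is judged.

I would therefore fractionate each sample immediately. Speed alone may be insufficient, since a substantial share of tagged MITOL can reach the cytosolic fraction during ordinary fractionation, despite four transmembrane segments. I would add the p97 inhibitor NMS-873 at 10 µM to the lysis buffer, but never to the culture, where it would block real relocation. Matched vehicle samples are needed because its separate value has not been demonstrated.

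After removing nuclei, I would collect a mitochondria-rich pellet at 3,000 × g and a peroxisome-rich pellet at 100,000 × g, then blot all fractions for MITOL, TOM20, PMP70 and LDH. I would report the second pellet's MITOL over that in both pellets, and give the soluble share separately.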